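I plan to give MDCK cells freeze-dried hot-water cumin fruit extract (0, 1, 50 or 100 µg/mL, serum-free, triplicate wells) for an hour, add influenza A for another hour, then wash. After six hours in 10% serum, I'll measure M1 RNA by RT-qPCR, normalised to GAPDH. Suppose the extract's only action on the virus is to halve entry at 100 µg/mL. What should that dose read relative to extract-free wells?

If I imagine getting a misleading number despite tidy triplicates and steady GAPDH, I first suspect that M1 RNA has stopped tracking entry. With a very heavy inoculum, cells receiving half as many virions could still approach the same RNA ceiling, pushing the ratio towards one. That requires many infectious particles per cell and accumulation that is already levelling off. The dose isn't stated, but at low or moderate multiplicity, halving entry roughly halves the number of infected cells or starting templates. Six hours in serum without added trypsin also allows essentially one cycle, so later spread shouldn't blur the difference.

Next I wonder whether the extract could injure the cells, since a sick cell might make less viral RNA while retaining its GAPDH message. To shift the answer appreciably, it would have to impair a substantial share of the cells that remain attached, because simple cell loss largely cancels on normalisation. Two hours with at most 100 µg/mL of a crude water extract, followed by washing and recovery in serum, is a mild exposure, and this preparation should contain little of cumin's volatile oil. I think toxicity on that scale is unlikely.

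Finally, virions left on the surface carry M segment RNA, which could add background in both groups. It would have to be a sizeable fraction of the final signal to matter. After washing and six hours of productive infection in MDCK cells, newly made RNA should greatly exceed it.

I therefore expect the 100 µg/mL wells to read about 0.5 relative to extract-free wells after GAPDH normalisation. With efficient amplification, that means M1 crosses threshold about one cycle later while GAPDH stays put, giving a ΔΔCt of about +1.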